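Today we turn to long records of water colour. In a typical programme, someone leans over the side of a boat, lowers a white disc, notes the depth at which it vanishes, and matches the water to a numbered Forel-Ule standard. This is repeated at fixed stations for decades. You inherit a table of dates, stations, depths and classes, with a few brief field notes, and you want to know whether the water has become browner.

Your instinct will be to remove outliers and run a trend test. But the scale has two parts, Forel's blue-to-green classes 1 to 11 and Ule's yellowish-to-brown classes 12 to 21, and older crews may have used just the first without saying so. Class 16 water would then read at least five classes too low. Acquiring the second set looks like browning, and your outlier filter may discard the few correct early readings. So establish the scale in use first.

Begin by checking whether the logs numbered the Ule set separately, then set values outside 1 to 21 to missing. Plot class counts by year, pooling stations that shared equipment. List each year's maximum and its shares of blanks, elevens, and readings of 12 or more.

Now comes the step that matters most. Do it again for turbid water only. Start at Secchi depths of 2 m or less, and adjust to where Ule classes are common in known full-scale years. Remember that green blooms can be turbid without reaching 12.

For each year, calculate n × p, where n counts its turbid samples and p is the share of comparable full-scale samples reaching 12. Almost none observed, with many expected, means probably capped, documented or not. A heap of elevens or blanks adds support.

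Start your trend where Ule classes become consistent, since a lone earlier appearance may reflect occasional use. Remove capped periods entirely, because dropping only their turbid rows biases them towards clear water. If high classes occur throughout, keep everything. If too little remains, analyse Secchi depth, though whole-metre readings can hide change in very turbid water.

This advice rests on limited experience, so check it by comparing periods at matched Secchi depth, station and season. A ceiling that lifts everywhere at once while transparency holds steady points to equipment. Finally, report how exclusion changed your trend.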